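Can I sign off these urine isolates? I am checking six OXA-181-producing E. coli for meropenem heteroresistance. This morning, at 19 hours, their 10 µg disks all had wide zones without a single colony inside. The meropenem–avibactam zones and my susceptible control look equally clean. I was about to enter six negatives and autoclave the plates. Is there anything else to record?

**Best answer:** Reading once and discarding is routine, but it misses survivors that have not yet formed visible colonies. Enter "undetermined", record today's diameters, photograph everything and reincubate at 37 °C to 40 hours total. Discrete E. coli colonies inside a meropenem zone then make that isolate positive, while a zone that remains empty is screen-negative. Keep the control in throughout, because its staying clear argues against drug decay alone, and repeat the run if it fails. Growth around meropenem with a clean combination zone suggests enzyme dependence. Late colonies are not well validated, so confirm them by population analysis profiling.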